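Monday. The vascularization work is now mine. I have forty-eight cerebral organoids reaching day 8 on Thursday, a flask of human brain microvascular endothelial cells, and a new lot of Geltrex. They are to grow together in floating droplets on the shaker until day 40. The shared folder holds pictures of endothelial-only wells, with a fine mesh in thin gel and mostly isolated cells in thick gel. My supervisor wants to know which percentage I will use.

Copying the prettiest well is tempting, but where will my networks actually form? On the organoid, once the gel erodes and the growing tissue meets the cells. Thick gel delays that meeting, so isolated cells in a well do not disqualify it. The droplets also have to survive handling, and 60% is already fragile. Near 95%, I should expect sparse, wide, interrupted vessels. I will start at 80%.

Each organoid gets 20 µL of Geltrex mixed on ice with 5 µL of cells at 10 million per mL. I will set the droplets on dimpled Parafilm for 30 minutes at 37°C and rinse them into anti-adherence plates. Feeding is one part endothelial medium to seven parts organoid medium, with 50 ng/mL VEGF. After three still days in the expansion mixture, I switch to maturation mixture at about 85 rpm, refreshing every three to four days.

These percentages have limited support, so I will include 70% and 90% at the same cell density, recording intact droplets, CD31 networks and ingrowth. I will go softer only if 80% vascularizes inadequately and softer droplets last.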